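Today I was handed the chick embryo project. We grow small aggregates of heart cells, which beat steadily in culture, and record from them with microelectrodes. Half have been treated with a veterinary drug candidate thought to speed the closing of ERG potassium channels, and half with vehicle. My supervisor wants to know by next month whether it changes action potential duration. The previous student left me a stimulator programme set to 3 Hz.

If these channels close sooner, treated aggregates may drift more positive before firing. Stimulating would interrupt that drift and could erase an APD difference. I will therefore record free beating first and compare APD90, take-off voltage and upstroke velocity over at least ten stable beats, checking cycle length too. Then I will pace as near 1 Hz as their rhythm permits and count failures, since 3 Hz could discard the longest action potentials. Both APD comparisons count, corrected for two tests. I am borrowing a tentative idea from human cells, so I must see whether any take-off gap closes under pacing.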